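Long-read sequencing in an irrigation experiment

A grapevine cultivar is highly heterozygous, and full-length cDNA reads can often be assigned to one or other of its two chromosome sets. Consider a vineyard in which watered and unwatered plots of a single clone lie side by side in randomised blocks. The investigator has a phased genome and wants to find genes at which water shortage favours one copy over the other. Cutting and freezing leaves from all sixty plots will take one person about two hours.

It seems harmless to finish the watered plots first, since both copies of a gene experience the same morning. They need not respond to it equally, however. When one is more sensitive to rising light or temperature, their ratio changes while the collector walks. Such drift can involve as many genes as the contrast of interest, or more, although its extent in any given vineyard has to be measured. Longer reads do nothing to remove it.

The remedy lies chiefly in the route. Sample both members of each neighbouring pair before moving on, choose the first at random, and log time, order and position. Then fit each gene with precision weights:

log2(copy 1 reads/copy 2 reads) = irrigation + block + cubic polynomial of order.

Simplify the curve if informative samples are few. Tabulate the genes associated with order beside those associated with irrigation, and show how adjustment alters the irrigation estimates.

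For leaves already frozen, plot treatment against order first. Where the treatments occupy separate stretches, regression cannot reliably disentangle them. The result remains confounded until an interleaved harvest is made.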